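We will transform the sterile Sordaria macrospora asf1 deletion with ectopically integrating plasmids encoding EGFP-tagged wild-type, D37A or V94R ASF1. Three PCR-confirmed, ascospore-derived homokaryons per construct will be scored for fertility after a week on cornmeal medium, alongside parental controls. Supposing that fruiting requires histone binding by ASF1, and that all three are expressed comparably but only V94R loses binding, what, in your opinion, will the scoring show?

Complementation asks whether an introduced protein can supply the function that the deletion lacks. Ascospore-derived homokaryons remove the complication of untransformed nuclei, and three isolates per construct guard against an unusual integration site. A week on cornmeal medium is normally enough for Sordaria to form perithecia.

Could the tag or a substitution keep ASF1 out of the nucleus? All three constructs share the tag, so the wild-type fusion controls for that. D37A is a surface change that preserves histone binding, giving little reason to expect misfolding or exclusion. V94R would fail on your premise wherever it accumulated, so its location cannot alter the prediction.

I expect the wild-type and D37A transformants to regain fertility, forming perithecia with asci and ascospores, as the wild-type parent does. The V94R transformants should remain sterile like the deletion parent, arresting at immature protoperithecia without producing ascospores. The three isolates of each construct should agree in this classification, even if the fertile ones differ somewhat in the number of fruiting bodies.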